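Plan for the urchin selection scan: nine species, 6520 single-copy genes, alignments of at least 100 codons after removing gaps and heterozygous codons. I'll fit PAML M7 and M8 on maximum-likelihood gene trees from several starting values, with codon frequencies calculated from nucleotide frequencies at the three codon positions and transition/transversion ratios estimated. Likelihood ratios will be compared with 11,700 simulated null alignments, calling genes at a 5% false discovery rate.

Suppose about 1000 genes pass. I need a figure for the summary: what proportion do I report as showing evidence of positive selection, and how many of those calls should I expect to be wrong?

The signal begins as substitutions in coding sequence, and some is lost before any model is fitted. Keeping single-copy genes excludes many rapidly evolving families, while removing gapped and heterozygous codons discards some variable sites. These losses mostly reduce power and define the denominator, so the proportion applies to the genes tested.

The surviving changes are then apportioned between synonymous and nonsynonymous rates. Selection for preferred codons could depress the synonymous rate and inflate dN/dS. Position-specific nucleotide frequencies and a fitted transition/transversion ratio absorb much of the compositional effect, though not every codon preference. The remainder would have to be large: a site with a true ratio of 0.2 needs more than fivefold inflation to exceed one. A modest gene-wide shift is largely accommodated by M7 as well as M8. Nearly neutral sites or strong variation in synonymous rate could tip some borderline genes, but nothing given suggests bias strong enough to generate hundreds of calls.

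Each likelihood ratio next becomes a p-value, raising the question of whether the simulations reach far enough into the tail. With 1000 discoveries, the Benjamini–Hochberg cutoff is about 0.05 × 1000/6520, or 0.0077. Roughly 90 of the 11,700 null alignments would lie beyond it, fixing that tail probability to around 10% relative precision. That is adequate, provided the simulations reflect the lengths and divergences of the real genes.

The summary can report that about 15% of the single-copy genes tested (roughly 1000 of 6520) show evidence of positive selection at a subset of sites, at a 5% false discovery rate. About 50 of those calls are expected to be false under the simulated null, or slightly fewer because the procedure is conservative. The 5% applies to the 1000 calls, and it does not identify which ones are wrong.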